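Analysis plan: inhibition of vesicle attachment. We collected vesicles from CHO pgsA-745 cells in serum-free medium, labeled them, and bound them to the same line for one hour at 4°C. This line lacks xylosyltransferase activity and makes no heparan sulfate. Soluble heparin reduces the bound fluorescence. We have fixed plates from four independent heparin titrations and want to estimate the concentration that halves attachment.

Heparin inhibition can mislead when it is used to infer what native heparan sulfate does. Those chains can hinder attachment even when heparin blocks it, and removing them from fibroblasts or their vesicles can roughly double binding. That effect varies among systems and laboratories, so it must be checked by digestion, with room to detect a several-fold gain.

Here, both vesicles and recipients come from a line that makes no heparan sulfate. Neither surface has that barrier to lose, and we will analyze an ordinary inhibition curve.

1. We will set exposure on wells without heparin and confirm that no images saturate.
2. We will apply one threshold per experiment, subtract the vesicle-free background, and divide integrated fluorescence by nucleus count.
3. We will express each value as a fraction of its paired control and fit a logistic curve against log concentration.
4. We will read the concentration giving 50% of control from each curve that reaches it, and report the geometric mean with its confidence interval.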